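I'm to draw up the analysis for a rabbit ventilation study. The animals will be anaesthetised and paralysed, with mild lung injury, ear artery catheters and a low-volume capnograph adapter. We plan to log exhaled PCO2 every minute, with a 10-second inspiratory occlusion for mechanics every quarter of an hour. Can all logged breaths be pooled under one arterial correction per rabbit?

Apparatus volume is the familiar problem in small animals, but our adapter is chosen for that. Pooling, however, assumes that an offset is indifferent to what happened just before sampling. Where the offset comes from incomplete mixing, a rest reduces it, and rested samples form a separate population.

Our rested samples are the breaths following occlusions. I suspect the common correction would push them too high, creating spurious arterial CO2 spikes.

Adult patients show why I can't assume fixed dead space. Even in non-severe acute respiratory distress syndrome, a 10-second hold and 4-second expiration close the average gap, probably partly through mixing, and read 1–2 mm Hg above arterial (SD about 3). Rabbit values may differ. I'll tag post-occlusion breaths, standardise their expiratory time, and pair pilot readings with blood drawn just beforehand. Then I'll estimate bias and scatter separately for the two kinds of breath, allowing for repeats within animals, and pool only if they agree.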